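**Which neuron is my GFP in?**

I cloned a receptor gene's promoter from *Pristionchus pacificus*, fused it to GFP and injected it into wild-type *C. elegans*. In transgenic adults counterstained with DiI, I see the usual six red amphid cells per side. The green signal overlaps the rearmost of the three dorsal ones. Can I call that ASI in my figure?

Yes, call it ASI. The chart becomes unreliable when you stain a different species, where other neurons can take up dye and form a lookalike row. In *P. pacificus* itself, the row is probably ADF, ASK, ADL, and you would anchor it on ADL's axon route. Only your promoter comes from that species, though. The stained animal is *C. elegans*, so read ASK, ADL, ASI from front to back. Show the overlap in a single optical section and report it as expression in *C. elegans* ASI.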